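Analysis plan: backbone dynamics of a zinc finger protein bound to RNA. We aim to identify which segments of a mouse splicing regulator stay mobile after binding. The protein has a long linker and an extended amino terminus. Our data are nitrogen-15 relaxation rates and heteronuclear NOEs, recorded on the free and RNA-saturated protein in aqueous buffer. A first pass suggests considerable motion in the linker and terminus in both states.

We will interpret this mobility at face value. Similar motion would need checking for damage in a simulation, where O3P water with ff19SB/OL3 can disorganize loops, termini and metal sites, and OPC can erode an interface over microseconds. Our data come from a real solution, so no water model is involved.

We will therefore plot relaxation rates and NOEs by residue, estimate overall tumbling, and fit order parameters where the data support them. Segments with low NOEs in the bound state will be reported as remaining flexible, with uncertainties estimated from spectral noise.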